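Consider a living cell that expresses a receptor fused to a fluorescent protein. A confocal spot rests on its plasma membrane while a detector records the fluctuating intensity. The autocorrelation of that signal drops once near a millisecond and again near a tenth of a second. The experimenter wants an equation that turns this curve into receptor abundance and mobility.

Assigning the earlier drop to blinking can count internal receptors as surface ones. The focus spans micrometers, so it also samples receptors on intracellular membranes.

Each lateral dimension contributes (1 + τ/τD)^(−1/2), giving M = 1/(1 + τ/τslow) at the surface. Internal receptors also escape axially, giving C = 1/[(1 + τ/τfast)√(1 + τ/(s²τfast))] for focal aspect ratio s. Independent populations add, while microsecond photophysics multiplies both:

G = (1/N)[1 − T + T·exp(−τ/τT)][(1 − f)M + fC] + G∞.

Crossing times grow with observation volume, whereas blinking times do not. Therefore, double the pinhole diameter and accept C only if τfast lengthens.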